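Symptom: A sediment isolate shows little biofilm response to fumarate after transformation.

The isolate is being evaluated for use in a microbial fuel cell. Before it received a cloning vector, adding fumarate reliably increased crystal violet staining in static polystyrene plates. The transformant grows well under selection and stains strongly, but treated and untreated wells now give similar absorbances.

Most people first add replicates or raise the fumarate concentration. Neither shows where the dye is bound. Each reading pools a ring at the liquid surface with a film on the oxygen-starved base. Fumarate may stimulate only the base, while carrying a vector can swell the ring. When the base supplies a tenth of the untreated signal, doubling it lifts the total by just 10%.

Remedy: Plate the untransformed parent beside the transformant, each with and without fumarate. Stain and dry, but hold back the solvent until you have photographed every well in profile and from underneath. Detachable strips make this easy. Give ring and base their own scores.

If the transformant has a heavier ring and its base still darkens with fumarate, the total is concealing a response. Measure base staining from images taken under fixed lighting, excluding the walls, and compare treated with untreated wells for each strain. If rings are modest throughout, pooled readings are adequate and the fault lies elsewhere.

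Why vectors can do this, and in which organisms, is unknown. The parent comparison checks it for your isolate.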